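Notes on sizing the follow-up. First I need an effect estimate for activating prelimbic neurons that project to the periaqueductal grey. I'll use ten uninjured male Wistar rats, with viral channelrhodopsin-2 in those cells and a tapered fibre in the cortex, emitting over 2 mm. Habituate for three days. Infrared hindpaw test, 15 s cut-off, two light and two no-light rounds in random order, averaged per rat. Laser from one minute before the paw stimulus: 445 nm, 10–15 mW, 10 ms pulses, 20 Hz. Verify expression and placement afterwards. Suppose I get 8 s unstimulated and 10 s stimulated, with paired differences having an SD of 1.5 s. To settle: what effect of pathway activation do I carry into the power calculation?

Your comparison is light against no light, so the first question is whether illumination could add two seconds without the opsin. Blue light can warm cortex and alter firing, but your 20% duty cycle gives only 2–3 mW on average, spread along 2 mm of taper. I would roughly estimate warming of a few tenths of a degree, which is unlikely to shift paw withdrawal by 25%. Visible light could distract the rat, but it starts a full minute before the heat, so startle or orienting is also a poor explanation for an effect this large. Shield the connector and include opsin-negative rats in the follow-up to demonstrate specificity, but I wouldn't subtract anything for light here.

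The cut-off could compress the effect if many stimulated trials reached 15 s. With a mean of 10 s, that should be uncommon, and it would make your estimate slightly conservative.

The more substantial issue for sizing is precision. The standard error is 1.5 divided by the square root of ten, or 0.47 s, giving a 95% interval of about 0.9–3.1 s. The direction is convincing, but halving the effect would roughly triple the number of rats in a small paired study.

Carry forward 2 s with a paired SD of 1.5 s, a standardised paired effect of about 1.3, as your best estimate for activating these neurons. At 80% power and two-sided 5% significance, that needs about seven rats in the same design. Planning more cautiously for 1.5 s needs about ten, and for 1 s about twenty, before losses to expression or placement. If the main test compares the light effect between opsin and control groups, allow about ten per group for 2 s, assuming similar variability. These figures apply to uninjured males under this stimulation protocol.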